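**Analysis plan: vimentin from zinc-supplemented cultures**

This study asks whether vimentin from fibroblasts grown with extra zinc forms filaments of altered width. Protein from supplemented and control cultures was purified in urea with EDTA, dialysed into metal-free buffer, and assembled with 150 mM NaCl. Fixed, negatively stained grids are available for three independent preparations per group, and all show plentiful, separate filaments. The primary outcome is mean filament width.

Negative-stain TEM is the standard way to measure filament width, although it can miss the large bundles formed when zinc drives assembly. Those require unwashed, on-slide light microscopy. Here, zinc was supplied only to the cultures, and the purified protein was assembled in NaCl, so TEM is appropriate.

We will photograph randomly chosen fields at one calibrated magnification and measure widths blind to group. We will average within each preparation and report the difference between groups with its confidence interval, treating preparations as the replicates.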